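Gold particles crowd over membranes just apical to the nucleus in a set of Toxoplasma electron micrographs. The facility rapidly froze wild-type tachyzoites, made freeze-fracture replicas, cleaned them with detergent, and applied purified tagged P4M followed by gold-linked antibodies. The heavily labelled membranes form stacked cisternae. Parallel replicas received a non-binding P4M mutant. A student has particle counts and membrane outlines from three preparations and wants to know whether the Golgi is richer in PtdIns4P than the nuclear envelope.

Each count depends on the membrane present at freezing and on how efficiently it was labelled. The first factor becomes suspect when a living parasite strongly expresses P4M, which can generate an apical cluster of small vesicles holding granule cargo. Here P4M was applied to replicas of wild-type cells. Their structures were cast before any probe arrived, so the standard density calculation applies.

Let a membrane have area A and accessible PtdIns4P density p. Let e be the number of gold particles obtained per accessible lipid, and let b be the nonspecific particle density. The expected count is

N = A × (e × p + b).

Dividing by area and removing background gives the specific labelling density:

d = N/A − b = e × p.

Although e is unknown, it cancels between compartments labelled with equal efficiency:

d_Golgi / d_envelope = p_Golgi / p_envelope.

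The procedure follows from these relations.

1. Identify Golgi by its stacked cisternae and nuclear envelope by its pores, sampling fields regardless of their gold content.
2. Keep the two fracture faces separate, and compare cytoplasmic leaflets with each other.
3. Measure area on reasonably flat regions, because steep surfaces look smaller in projection.
4. Within each preparation, divide total particles by total area for each compartment.
5. Estimate b from the same compartment on the mutant-labelled replicas, and subtract it.
6. Calculate the Golgi-to-envelope ratio for each preparation and report the spread across preparations. If envelope labelling is near background, report the difference instead, since the ratio becomes unstable.

Particle crowding can lower e on heavily labelled membranes, so treat the ratio as approximate. A consistently higher corrected density over the cisternae supports the straightforward conclusion that the Golgi is enriched in PtdIns4P relative to the nuclear envelope.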